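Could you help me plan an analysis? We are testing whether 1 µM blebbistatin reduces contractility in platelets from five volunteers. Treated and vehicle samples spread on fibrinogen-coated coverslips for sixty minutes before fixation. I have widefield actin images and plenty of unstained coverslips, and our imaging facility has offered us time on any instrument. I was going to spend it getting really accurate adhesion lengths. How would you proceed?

Spend that time on molecular packing. Your dose can roughly halve traction while adhesion length barely changes, however accurately you measure it.

1. Image vinculin by STORM with Alexa Fluor 647. Apply DBSCAN inside adhesions, starting at 17 nm and 15 points. Check these against precision and control background, then fix them and test nearby values. Measure cluster area and localisations per cluster area, expecting larger, less dense clusters.

2. On other coverslips, image phalloidin by STED with 20 nm pixels. Divide each bundle's background-subtracted cross-sectional intensity integral by its full width at half maximum. Expect a decrease.

3. Co-stain myosin IIA, threshold consistently and take median cluster intensity per cell. Expect dimming.

Process each volunteer's samples together with identical acquisition and blinking correction. Sample 20 to 50 cells per condition blind, average within cells and compare paired volunteer summaries. Keep length, alignment and spread area as controls.

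These indirect markers have limited support so far, so pilot them with 3 µM blebbistatin and verify the force loss on microposts.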